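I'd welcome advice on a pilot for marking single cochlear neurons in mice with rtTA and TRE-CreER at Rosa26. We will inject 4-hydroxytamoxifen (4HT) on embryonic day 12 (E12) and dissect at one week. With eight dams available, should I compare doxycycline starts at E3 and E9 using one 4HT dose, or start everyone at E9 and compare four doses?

The second design leaves an inducible promoter dormant through early development in every animal. Promoters treated that way can become hard to turn on, probably through epigenetic silencing. If yours does, there will be little CreER for any 4HT dose to activate, and four empty groups could persuade you that the line is useless in the ear.

Compare the starts. In retina, these alleles need doxycycline at E2–E4 for sparse labeling, despite 4HT coming only at E10–E12, and larger doses don't compensate for a late beginning. The cochlea may differ, so it needs its own test.

Time three dams from the plug for each start, giving 1 mg/mL in water through E13 and identical injections. Give the other two early doxycycline alone, to measure background. If E3 labels better, fix that schedule and titrate 4HT next.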